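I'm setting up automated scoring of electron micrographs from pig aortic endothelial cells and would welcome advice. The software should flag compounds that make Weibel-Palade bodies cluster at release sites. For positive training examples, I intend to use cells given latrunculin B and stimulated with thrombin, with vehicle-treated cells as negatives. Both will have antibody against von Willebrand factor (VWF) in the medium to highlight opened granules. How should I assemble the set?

A quickly assembled set could teach your software to recognise a drug-plus-antibody effect and report it as the drug's. In PMA-stimulated human umbilical vein endothelial cells, cytochalasin E and anti-VWF antibody together multiply granule contacts about fivefold, although the drug alone adds none and antibody alone adds few. That has not been established for pig cells, thrombin or latrunculin, so test your positives before training on them.

Prepare latrunculin and vehicle groups, each with and without antibody during stimulation, all at the same pH. Fix all four, then label external VWF with antibody and 10 nm gold. In three or more independent experiments, have someone unaware of the groups score the fraction of fused granules touching another in serial sections.

If the rise appears only with antibody, record it as antibody-dependent and drop latrunculin as your positive control. If it persists without antibody, you can credit the drug with extra contacts, and should use live imaging to confirm merging.

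Train on the antibody-free stimulations, assigning each site its class from the visible contacts.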